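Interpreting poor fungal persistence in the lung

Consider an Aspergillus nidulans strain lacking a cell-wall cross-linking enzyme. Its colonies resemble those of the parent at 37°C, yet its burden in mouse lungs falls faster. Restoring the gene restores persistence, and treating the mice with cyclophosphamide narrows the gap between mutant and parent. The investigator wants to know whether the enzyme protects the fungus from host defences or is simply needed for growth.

These observations fit either explanation. Mice cycle from about 36.5°C by day to 37.8°C at night, and a wall mutant can be healthy at 37°C but barely grow at 38°C. Cyclophosphamide can cool mice by roughly 1°C, potentially removing that nightly barrier.

Begin by growing the parent, mutant and complemented strains at 36, 37, 38 and 39°C, plus their routine culture temperature. Use liquid curves and dilution spots, since the defect may differ between them. Check medium-filled central and outer wells with a calibrated probe, aiming for ±0.2°C, because a one-degree error could conceal it.

At each temperature, divide the mutant's growth rate by the parent's, using at least three independent runs. The ratio allows for any slowing of the parent. Map any decline in half-degree steps and confirm that complementation corrects it.

Next, record core temperatures in drug and vehicle groups during both light and dark phases, before and throughout the experiment. Suspect confounding if the growth ratio is lower at the temperatures of untreated animals.

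For each treatment, calculate the deficit as mean log10 parent burden minus mean log10 mutant burden. Cooling and immunosuppression can both shrink it, so even a significant strain-by-treatment interaction cannot choose between them.

To separate them, warm treated mice to match control core temperatures. Loss of rescue supports a thermal cause, whereas continued rescue supports immunity or another drug effect. Alternatively, deplete specific immune cells, verifying both the depletion and an unchanged temperature. If relative growth and viability are constant over the measured range, cooling is unlikely to be responsible.

Rescue by cooling has been inferred from limited evidence without a warming control, and immunity may contribute as well. The strain's threshold and the drug's cooling effect must therefore be measured in each system.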